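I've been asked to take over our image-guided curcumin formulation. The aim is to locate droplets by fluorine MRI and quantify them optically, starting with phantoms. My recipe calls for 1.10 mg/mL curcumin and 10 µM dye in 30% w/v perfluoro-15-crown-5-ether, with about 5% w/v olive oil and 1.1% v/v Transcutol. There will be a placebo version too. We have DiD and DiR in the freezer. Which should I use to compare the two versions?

Most people would start by lining up the spectra, seeing curcumin's 525 nm emission well short of DiD's 644 nm absorption, and declaring both dyes safe. But in this mixture DiD can give less light with curcumin than without, while DiR holds level. I could mistake a dim preparation for a dilute one.

There is little behind that difference so far, and it might even reflect chance in preparation, so I want my own check. For each dye I'll make duplicate drug and placebo batches in one day, from a single stock, otherwise identical and stored alike. Then I'll read everything in one sitting, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Drug divided by placebo should be 1, give or take the spread between batches.

That won't tell me about body temperature. Both dyes lose signal over three days at 37 °C, so I need warmed aliquots and 4 °C references as well.

I'll build the agent around DiR and finish both checks before filling any phantoms.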